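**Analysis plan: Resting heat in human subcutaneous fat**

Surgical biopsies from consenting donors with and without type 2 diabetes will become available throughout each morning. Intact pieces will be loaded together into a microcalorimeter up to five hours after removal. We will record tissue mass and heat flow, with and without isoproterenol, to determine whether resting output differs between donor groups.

Pieces will wait in nutrient-containing DMEM at 37 °C. This maintains basal heat in mouse brown and inguinal fat for up to six hours, whereas customary storage on ice can halve it in brown fat, despite preservation buffer and rewarming.

Human tissue remains unvalidated, so we will first split biopsies, measuring one portion immediately and another after five warm hours. We will proceed if the confidence interval for the held-to-fresh ratio of basal heat per gram excludes a prespecified meaningful loss in both groups. Isoproterenol responses will not count as validation, because they can outlast a damaged baseline.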